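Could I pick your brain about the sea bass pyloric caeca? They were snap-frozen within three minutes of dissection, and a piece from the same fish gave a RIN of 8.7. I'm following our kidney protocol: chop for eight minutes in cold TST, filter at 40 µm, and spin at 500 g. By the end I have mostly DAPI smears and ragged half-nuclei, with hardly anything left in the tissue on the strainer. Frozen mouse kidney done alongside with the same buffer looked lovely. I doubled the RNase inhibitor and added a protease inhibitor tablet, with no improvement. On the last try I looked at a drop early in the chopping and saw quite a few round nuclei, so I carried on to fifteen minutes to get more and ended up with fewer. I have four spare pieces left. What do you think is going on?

You're most likely over-lysing. Thawing probably frees the nuclei already, and further chopping destroys them in Tween, bile and digestive enzymes. Inhibitors won't prevent detergent damage. The RIN and kidney control argue against bad tissue or buffer.

Try leaving out the Tween. Caeca may still need a little, so split one spare while frozen and compare no Tween with half the usual amount. Thaw directly in the cold buffer, chop for just one minute and pipette gently for up to another, checking drops with DAPI at 30 seconds, one minute and two minutes. As soon as round nuclei are plentiful, dilute tenfold in cold detergent-free ST with 1% BSA and RNase inhibitor, filter at 40 then 20 µm, and spin for five minutes. Accept leftover tissue on the strainer.

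If nuclei deteriorate after dilution, use less tissue and wash sooner. If they break only after spinning, try 300 g and wide-bore tips. Increase chopping or Tween only if yield is low and you can see nuclei still trapped in tissue.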